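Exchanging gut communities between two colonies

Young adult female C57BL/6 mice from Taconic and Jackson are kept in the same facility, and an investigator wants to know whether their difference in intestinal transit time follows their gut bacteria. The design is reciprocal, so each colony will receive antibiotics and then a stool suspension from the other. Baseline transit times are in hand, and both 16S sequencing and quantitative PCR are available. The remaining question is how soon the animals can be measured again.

A reciprocal design contains two separate transfers, and each needs its own pilot. Gavage can establish a community in one direction yet leave almost no trace in the other, where the native bacteria rebound despite antibiotics. Even successful gavage takes about a week, with faecal or caecal material. A depleted Jackson mouse living with a Taconic donor becomes donor-like in about a day.

1. Sequence baseline faeces from both colonies. Score each variant as log2(donor abundance/recipient abundance) + log2(donor prevalence/recipient prevalence). With an adjusted differential-abundance P below 0.05, scores above 4 define donor markers and scores below −4 define native markers.
2. Reserve untreated controls from both colonies and antibiotics-only controls.
3. Supply recipients with drinking water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days, then plain water for one.
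4. House each recipient continuously with one untreated, age-matched female donor in a fresh cage with autoclaved bedding, food and water.
5. Sample on days one and three, then weekly, following each pilot direction for four weeks.
6. Require donor marker counts near those of donors and few native markers. Compare unweighted UniFrac distances to both untreated groups, remembering that nonsignificance does not establish equivalence. Total 16S copies cannot confirm transfer, because they recover within days without one.
7. Plan two weeks of pairing in all groups, since stability after earlier separation is unknown. Measurements in verified Jackson recipients can reasonably begin on day three.

These timings rest on Taconic-to-Jackson transfers in one facility. Whether co-housing rescues a direction in which gavage fails is unknown, so let the pilot decide whether the reverse arm is usable. Otherwise, unchanged transit could be credited to the host when the bacteria were never replaced. Where pairing is impossible, gavage on two consecutive days, wait at least a week and verify composition.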